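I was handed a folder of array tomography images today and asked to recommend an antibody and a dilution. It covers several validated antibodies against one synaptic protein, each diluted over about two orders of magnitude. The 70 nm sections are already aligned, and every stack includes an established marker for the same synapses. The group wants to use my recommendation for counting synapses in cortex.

My instinct is to look for a peak in the fraction of puncta at synapses, assuming background takes over at the dilute end. But with normalized, size-filtered detection, nonsynaptic puncta fade about as fast as synaptic ones. I should expect a nearly level fraction that hides a two- to eightfold loss of synapses.

I need counts first. I'll turn each channel into probabilities using Φ((intensity − mean)/SD), with its own statistics and Φ as the standard normal cumulative distribution. I'll multiply over 0.2 × 0.2 µm and insist on two neighboring sections. Then I'll combine channels within 0.2 µm for colocalized markers, or 0.6 µm for adjacent ones. I'll try a 0.9 cutoff, inspect a patch and freeze it.

Synapses per candidate punctum will tell me which antibody to favor. Synapses per volume will tell me how far I can dilute it, and I'll give up density only for a substantial improvement in fraction.

The flatness isn't widely tested, so I'll check my own curves. Even a high fraction won't let me exclude cross-reactivity.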